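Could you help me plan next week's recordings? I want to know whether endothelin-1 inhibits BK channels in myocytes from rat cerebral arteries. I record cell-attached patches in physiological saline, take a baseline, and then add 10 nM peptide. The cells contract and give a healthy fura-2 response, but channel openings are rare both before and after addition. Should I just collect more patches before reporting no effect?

Change the protocol first, because endothelin raises calcium, which opens BK channels and can mask inhibition. Keep 1.8 mM calcium in the bath, add 1 µM ionomycin, and record a stable plateau of activity (NPo). Then add endothelin with ionomycin still present. Fractional inhibition is 1 − NPo(both)/NPo(ionomycin).

Holding calcium high gives you openings to inhibit and should prevent any further rise, which you can confirm with fura-2. Avoid chelating calcium, since the inhibitory pathway may need it. Give other cells ionomycin plus vehicle to measure rundown.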